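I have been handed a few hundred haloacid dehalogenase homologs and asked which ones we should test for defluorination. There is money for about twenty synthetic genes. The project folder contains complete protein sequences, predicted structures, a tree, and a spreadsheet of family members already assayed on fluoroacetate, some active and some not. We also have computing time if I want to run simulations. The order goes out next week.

My first impulse is to simulate everything and buy the enzymes with the tightest halide pockets. But compactness does not reliably distinguish defluorinators, so a cutoff fitted to a few controls could throw away good enzymes. The tree won't rescue me, since active and inactive members share clades. Specificity depends partly on residues outside the active site, notably the C-terminus. I need to learn from whole sequences, which makes the spreadsheet my best resource.

1. I'll collect the measured positives and confirmed negatives. If they are scarce, I'll first assay representatives of different sequence clusters.
2. I'll make a structure-aware alignment with the candidates, keep both termini, drop invariant columns, and one-hot encode the remainder.
3. I'll train a 1,000-tree random forest, tuning features per split, node size, and splitting rule by cross-validation, and repeat stratified 80/20 splits.
4. Because near-duplicates flatter accuracy, I'll also hold out whole clusters, keeping mutants with parents, and compare against copying the nearest homolog's label. If both predict poorly, I'll choose for diversity.
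5. I'll rank by full-length probability, using a model of the last 41 aligned positions only as a cross-check. Most slots go to diverse candidates above about 0.8. Scores of 0.5 or less get low priority, though I'll include a few lower scorers.

To check the picks, I'll wash expressing cells twice in HEPES, since phosphate interferes, and incubate with 1 mM fluoroacetate for 24 hours at 37 °C. I'll mix 200 µL of supernatant with 40 µL of reagent (400 µM xylenol orange, 250 µM zirconium, 7.8 M HCl) and read within 15 minutes against matrix-matched standards. An A480/A540 above 1.8 means over 100 µM fluoride, and below 1.2 is negative. Parallel chloroacetate reactions will separate inactive protein from dechlorination-only enzymes.

I'll confirm hits with purified protein and ion chromatography, then retrain. Prospective validation is slight and mainly concerns fluoroacetate, so any other pollutant needs its own assay.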